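A mixture chosen to make one molecule can alter it before anyone looks. Red cell precursor lysate, used to make proteins, can also attach phosphates to them. In a later degradation assay, this head start can speed conversion to a protected form, so the protein seems less degradable.

Likewise, spare iron in an enzyme assay can replace a peroxide product with an isomer, probably by breaking its oxygen–oxygen bond, and the enzyme is assigned the wrong function. Both measurements describe an unintended molecule.

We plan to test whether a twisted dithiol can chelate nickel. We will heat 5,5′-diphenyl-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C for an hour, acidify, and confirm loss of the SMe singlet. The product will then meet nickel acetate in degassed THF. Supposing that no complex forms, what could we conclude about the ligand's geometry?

Here too, a reactive preparation is trusted to do one job, although it could change the very groups being tested.

| Preparation | Extra change | False reading |
|---|---|---|
| Lysate | Phosphorylation | Stable protein |
| Added iron | Rearrangement | Wrong function |
| Hot thiolate | Sulfur loss | Unsuitable geometry |

The last row cannot be deduced from the others. It is a particular fact, on narrow evidence, that these conditions can expel one sulfur from such a biaryl and give mainly the dibenzothiophene. That ring also lacks SMe, and has no thiols to offer nickel.

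Before interpreting the binding, count sulfurs by high-resolution mass spectrometry with soft ionization. Unlike the peroxide and its isomer, these candidates differ in mass: the dithiol is 28.031 below the starting material, the disulfide 30.047, and the dibenzothiophene 62.019. Treat a strong downfield shift of the protons ortho to the biaryl bond as an early warning. If one sulfur is missing, try a cooler or shorter demethylation and recount.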